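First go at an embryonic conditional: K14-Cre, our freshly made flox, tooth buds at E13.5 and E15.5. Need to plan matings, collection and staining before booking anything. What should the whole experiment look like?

Cross K14-Cre;fl/+ males to fl/fl females, and compare mutants with littermates in frontal sections at both ages. Keep Cre on the father's side, because maternal K14-Cre can delete throughout the embryo. A quarter will be mutants and a quarter Cre-negative fl/fl controls. Starting from hets, allow about three months to produce the breeders.

Because the flox is new, use that breeding to check that het intercrosses give about 25% fl/fl, genotyping embryos if they are scarce at weaning. Compare Cre-negative fl/fl animals with wild types for tooth germ protein and morphology, ideally at both ages. Intronic loxP sites can weaken the gene even with the cassette removed and normal qPCR. If these controls are affected, only the additional defect with Cre reflects epithelial deletion, and if they are as abnormal as the mutants, you'll need a better allele. Meanwhile, cross a Cre male to a reporter and examine E11.5 to E13.5, since onset varies among K14 lines. Those embryos also provide a Cre-only control.

Pair in the late afternoon and check plugs each morning, calling noon that day E0.5. A gain of about two grams by E10.5 is a good sign of pregnancy. Aim for five or six mutants per age from at least three litters, which means about four litters, or six plugged females, per age.

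Dissect in cold PBS, record limb stage, and take yolk sac to genotype for Cre and the wild type, floxed and deleted alleles. Tail includes Cre-expressing skin, which confuses checks for germline deletion. Fix heads overnight in 4% paraformaldehyde at 4°C, embed in paraffin and cut serially at 7 microns. Neither age needs decalcification. Choose cryosections if you want native reporter fluorescence.

Stain every fifth slide with H&E, expecting first molar buds at E13.5 and late caps at E15.5. Use neighboring slides to confirm epithelial loss of your target by antibody or an exon-specific probe, then for Ki67, cleaved caspase 3 and Shh in situ. Measure blind at matched levels, counting each embryo once. If teeth look normal but protein persists, collect at E18.5 or consider an earlier driver such as Pitx2-Cre.

Practice embedding on spare heads before booking histology, because a tilted section can make a normal cap look arrested.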